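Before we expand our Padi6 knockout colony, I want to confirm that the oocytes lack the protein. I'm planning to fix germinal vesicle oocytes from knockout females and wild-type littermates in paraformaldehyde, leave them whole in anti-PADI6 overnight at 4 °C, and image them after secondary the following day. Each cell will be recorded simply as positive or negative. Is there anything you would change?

Your schedule suits your question. Overnight staining causes trouble when someone wants to know where PADI6 is, because in paraformaldehyde-fixed whole oocytes it yields a deceptive ring at the cortex and a weak interior. Localization work calls for an immediate one-hour primary at room temperature, along with a check against overnight staining in the same batch, since the effect is not consistent between labs.

You are recording only presence or absence. PADI6 remains detectable after the long incubation, and a wild-type cell counts as positive whether its signal forms a rim or fills the cytoplasm.

Process the two genotypes in parallel with the same antibody dilution, and include a few cells without primary to define background. Set the exposure on the wild type and keep it for every sample. Score the entire cell, edge included, so that a dim center is not mistaken for a negative. Go ahead with the overnight incubation, and take clear wild-type signal alongside background-level knockouts as confirmation that the knockouts lack detectable PADI6.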